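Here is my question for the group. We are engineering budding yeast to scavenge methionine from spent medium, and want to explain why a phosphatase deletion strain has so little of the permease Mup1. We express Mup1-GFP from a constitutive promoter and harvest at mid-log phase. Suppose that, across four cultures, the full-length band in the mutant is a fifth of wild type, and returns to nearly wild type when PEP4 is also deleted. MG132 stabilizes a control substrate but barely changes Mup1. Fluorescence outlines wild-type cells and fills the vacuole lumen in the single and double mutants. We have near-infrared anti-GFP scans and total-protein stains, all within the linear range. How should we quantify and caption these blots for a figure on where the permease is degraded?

Your comparison rests on a fivefold loss of full-length Mup1-GFP, so I would first consider whether the mutant lanes could be weak for some reason other than degradation. A phosphatase deletion could alter growth or a housekeeping protein, but you harvest at the same phase and have total-protein stains in the linear range. The constitutive promoter largely removes methionine-dependent transcription as an explanation, and recovery on deleting PEP4 would be hard to explain if the mutant simply made little permease.

Deleting PEP4 also lowers protease activity in the extract, so the rescue could in principle reflect less breakdown after lysis. However, the intact mutant cells already show fluorescence in the vacuole, whereas wild-type cells show it at the surface. Poor drug uptake could have explained the MG132 result, except that your control substrate was stabilized.

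The similar images of the single and double mutants are no contradiction. GFP resists vacuolar proteases, so the lumen can glow whether the attached permease has been destroyed or remains intact on internal vesicles. This means that free GFP must stay out of your measure of intact permease. It also means that the rescued protein is in the wrong place to scavenge methionine.

I would use the ordinary quantification. Divide each background-subtracted full-length band by its lane's total protein, express it relative to the wild-type mean on that blot, and plot all four cultures with their mean and standard deviation. Show MG132 relative to vehicle, beside its control substrate, and crop the blots generously enough to include any free GFP. The caption could read, “Mup1-GFP undergoes Pep4-dependent vacuolar degradation in the phosphatase mutant. Full-length protein, normalized to total protein, falls to about 20% of wild type and is nearly restored by PEP4 deletion. MG132 stabilizes a control substrate but has little effect on Mup1-GFP. Fluorescence is peripheral in wild type and within the vacuole lumen in both mutants. Points represent four independent cultures, with mean and standard deviation.” I am confident in that reading, and you need no further experiment for a figure about where degradation occurs.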